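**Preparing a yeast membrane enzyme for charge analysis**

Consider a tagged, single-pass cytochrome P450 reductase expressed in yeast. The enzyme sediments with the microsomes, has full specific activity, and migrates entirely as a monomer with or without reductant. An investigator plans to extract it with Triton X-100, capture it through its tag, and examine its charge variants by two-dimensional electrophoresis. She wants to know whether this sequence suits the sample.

The conventional sequence is appropriate. Triton can cause losses when a membrane-anchored protein is already misfolded into disulfide-linked aggregates, which it may enlarge until focusing buffer cannot dissolve them. Full activity and monomeric migration without reductant show that this enzyme is not in that state.

Extract the microsomes in cold 1% Triton, centrifuge, and purify the enzyme from the supernatant. Remove salt and excess detergent, then transfer it into urea, thiourea, CHAPS and DTT for focusing. Follow recovery by immunoblotting the fractions, as in any purification.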